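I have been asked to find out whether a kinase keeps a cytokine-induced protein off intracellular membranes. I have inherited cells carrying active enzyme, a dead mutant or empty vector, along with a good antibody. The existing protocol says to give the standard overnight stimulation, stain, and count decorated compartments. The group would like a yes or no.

I couldn't trust a no from that protocol. Heavy stimulation may make enough target to swamp the kinase, and a much dimmer compartment would still enter my tally. I'll first dilute the cytokine in control cells until loading is just reliably measurable, possibly hundreds of times below our standard. Then I'll compare all three lines there, further up the rising curve and at the usual dose. I'll pick compartments by an independent marker and record each one's background-subtracted intensity. Only unchanged intensity across that range would justify answering no.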